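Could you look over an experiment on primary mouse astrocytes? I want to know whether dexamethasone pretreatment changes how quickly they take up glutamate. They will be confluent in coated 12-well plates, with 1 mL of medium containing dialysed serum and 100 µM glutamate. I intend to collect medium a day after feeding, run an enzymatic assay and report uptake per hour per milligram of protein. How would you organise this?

First find out how long the glutamate lasts in your wells. Established patient-derived glioblastoma monolayers in serum-free Plasmax remove a similar concentration in about 3 hours. Findings vary between labs, and that timing is not established for astrocytes with serum, but yours could run out too. If both groups did, they would show the same loss whatever dexamethasone had done.

1. Prepare treated and control wells at your intended density, volume and feeding schedule. Add identically coated wells containing medium alone.
2. Measure glutamate at 0, 1, 3 and 24 hours after feeding. Use separate wells for each time so that sampling does not alter the volume.
3. Choose your window. If glutamate stays plentiful and changes steadily or not at all, keep the next-day collection. If it runs out late or levels off, add samples to locate the decline. If it nears zero within hours, and only where there are cells, sample early, for example at 0, 20, 40, 60, 120 and 180 minutes. This early window comes from working practice and has not been tested directly against endpoint rates.
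4. For a time course, fit a line to the first, roughly straight part of the decline, using only values well above the detection limit. Sample sooner if too few qualify. Fit the cell-free values over the same period.
5. Measure cell protein and calculate net uptake as (cell-free slope − culture slope) × volume ÷ protein. Slopes in µM per hour, volume in mL and protein in mg give nmol per hour per mg.
6. Mark any rate calculated from an exhausted well as a lower bound.

Run the four-point pilot on both groups before the main experiment. If either empties its medium quickly, compare them over an early interval in which both still have plenty.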